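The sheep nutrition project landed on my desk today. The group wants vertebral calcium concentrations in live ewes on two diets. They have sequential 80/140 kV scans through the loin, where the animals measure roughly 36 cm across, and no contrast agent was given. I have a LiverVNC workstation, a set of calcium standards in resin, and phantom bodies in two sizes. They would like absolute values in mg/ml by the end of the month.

My first thought was to enter a calcium ratio and press go. But LiverVNC would take it for a head-sized iodine ratio and adjust it to a ewe's trunk, further than calcium warrants.

Which way would that push me? I can't assume that bigger means a lower ratio. It can fall with a split filter, where results may saturate high or low, yet rise in sequential scans like these. Since calculated/true ≈ (R_true − 1)/(R_effective − 1), an inflated ratio would leave bone bright after subtraction and concentrations perhaps a fifth low. That estimate comes from narrow phantom evidence, so I need our scanner's trend.

I'll scan the standards in both bodies and regress low-energy HU on high-energy HU. Then I'll enter the ewe-sized slope, disable the iodine beam-hardening correction, and choose bases to suit the background, which means fat and resin for the standards. Each size gets its own enhancement-to-concentration line.

Before touching the sheep data, I'll compare the subtracted standards with plain resin. An upward drift with concentration means my ratio is too high, and a downward drift means the reverse.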